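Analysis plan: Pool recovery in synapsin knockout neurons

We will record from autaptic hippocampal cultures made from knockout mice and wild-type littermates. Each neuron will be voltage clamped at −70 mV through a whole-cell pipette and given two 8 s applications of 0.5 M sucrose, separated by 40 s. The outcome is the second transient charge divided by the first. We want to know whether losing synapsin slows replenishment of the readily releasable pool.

The outcome will be interpreted as relative recovery between genotypes. It may understate the fraction refilled, because sucrose can roughly double access resistance by the second application, reducing the driving force. That magnitude is not well established, so we will measure it.

1. A −5 mV step will precede each application by 100 ms. Access resistance will equal step amplitude divided by peak capacitive current.

2. We will use stable compensation, fix exclusion limits before recording, and tabulate both resistances and their ratio by genotype.

3. Voltage error will be calculated as current magnitude I times uncompensated resistance R. Where it is an appreciable share of driving force V, a secondary analysis will replace each sample with I/(1 − IR/V) before plateau subtraction and integration. This assumes linear conductance and ignores dendritic errors and drift within an application.

4. We will plot recovery against first peak times resistance increase. A downward trend will prompt recordings under partial block with a slowly dissociating antagonist, to see whether smaller currents raise the ratio.

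5. Before attributing any difference to synapsin, we will confirm comparable resistance changes and amplitudes.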